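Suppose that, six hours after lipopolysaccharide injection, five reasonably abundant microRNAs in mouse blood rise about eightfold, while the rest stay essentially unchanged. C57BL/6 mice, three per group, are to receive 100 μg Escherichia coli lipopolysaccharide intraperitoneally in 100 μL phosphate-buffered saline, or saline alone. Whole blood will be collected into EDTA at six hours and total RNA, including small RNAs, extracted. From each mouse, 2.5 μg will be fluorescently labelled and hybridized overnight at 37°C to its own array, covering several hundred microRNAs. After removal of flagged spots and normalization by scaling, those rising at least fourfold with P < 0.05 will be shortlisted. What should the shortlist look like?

The shortlist should contain the five induced microRNAs, each up roughly eightfold or somewhat less, and probably nothing else.

Reasonably abundant microRNAs give signals well above background, and an eightfold rise is large enough to reach P < 0.05 with three mice per group at ordinary variability. Scaling could shrink the ratios if these five dominated the array, but even scaling to total signal would halve them only if they supplied about a seventh of it at baseline. That is unlikely among several hundred probes in whole blood, where red cell microRNAs contribute heavily. Some unchanged microRNAs will reach P < 0.05 by chance, but the fourfold requirement should exclude them.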